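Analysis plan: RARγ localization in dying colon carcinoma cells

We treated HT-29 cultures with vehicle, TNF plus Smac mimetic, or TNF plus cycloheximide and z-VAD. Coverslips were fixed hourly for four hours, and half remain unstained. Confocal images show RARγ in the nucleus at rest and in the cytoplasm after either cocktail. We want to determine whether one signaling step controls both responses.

Before proposing a common step, we will stain the remaining coverslips for RARγ and its paralog RARα under every treatment, scoring unruptured cells. Selective and nonspecific release look alike when RARγ is viewed alone: TNF plus Smac mimetic can leave RARα nuclear, whereas TNF plus cycloheximide and z-VAD can release both.

For each protein, we will divide background-subtracted cytoplasmic intensity by whole-cell intensity and judge shifts against variation among vehicle replicates. Where only RARγ moves, we will report selectivity relative to RARα. Where both move, we will report release that is not specific to RARγ.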